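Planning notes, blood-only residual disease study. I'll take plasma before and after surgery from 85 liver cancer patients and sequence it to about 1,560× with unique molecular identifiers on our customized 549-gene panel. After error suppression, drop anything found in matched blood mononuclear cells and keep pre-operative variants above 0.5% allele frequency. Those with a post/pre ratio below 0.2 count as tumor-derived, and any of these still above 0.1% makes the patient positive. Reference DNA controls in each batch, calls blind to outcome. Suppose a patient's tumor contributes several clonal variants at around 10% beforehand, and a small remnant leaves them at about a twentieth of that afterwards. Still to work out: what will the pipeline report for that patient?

Tracking residual disease usually relies on tumor tissue to identify the mutations. Your version substitutes a fall after surgery, so it needs a tumor that sheds enough DNA beforehand and variants that drop more than fivefold while remaining detectable. This patient has both. At 1,560×, a 10% variant gives about 156 mutant reads before surgery, and 0.5% gives about eight afterwards, for a ratio of 0.05.

Sampling could in principle push a variant out of the window on either side. To fail the ratio filter, it would have to read at least 2% afterwards, or roughly 31 reads when eight are expected, which is negligible. To miss the 0.1% threshold, it would need one read or none, which has a probability of roughly 0.4% per variant. Even if collapsing duplicates cut the effective depth severalfold, losing all of several variants would be unlikely. A large remnant that kept the ratio above 0.2 would be wrongly discarded, but this patient is well clear of that limit.

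Panel choice could matter if it left a tumor with no covered mutations. Here several are already present at 10%, and you need only one, so different coverage would mostly change the number of supporting variants. The blood cell filter should also spare them, since circulating tumor cells are ordinarily far too rare to register in bulk mononuclear cell DNA.

The pipeline will report this patient as positive for residual disease. The variants pass the 0.5% pre-operative cutoff, count as tumor-derived with ratios near 0.05, and persist at about 0.5%, five times your positivity threshold.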